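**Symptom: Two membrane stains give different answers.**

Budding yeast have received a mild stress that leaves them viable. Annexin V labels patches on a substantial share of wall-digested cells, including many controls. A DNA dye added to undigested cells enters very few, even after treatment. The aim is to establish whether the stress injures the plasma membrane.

Patches in the controls point to bud scars, which can display phosphatidylserine in healthy cells.

**Fix:** Counterstain with Calcofluor white and call a cell positive only when it has a patch away from ring-shaped scars. Patches over solid chitin spots qualify, as these mark wounds. Support for scar staining is slim, so verify that control patches mostly overlie rings.

**Then:** Rerun the dye assay on stressed and control cells, each with and without 20 mM EGTA. Rapid calcium-dependent repair seems to keep dye out, so expect severalfold more uptake with chelation if the stress wounds cells.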